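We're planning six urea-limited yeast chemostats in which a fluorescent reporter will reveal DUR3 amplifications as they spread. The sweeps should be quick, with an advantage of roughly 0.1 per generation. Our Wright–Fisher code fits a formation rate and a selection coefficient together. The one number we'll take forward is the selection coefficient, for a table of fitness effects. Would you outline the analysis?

Your existing code suits this job. Fast chemostat sweeps cause trouble when the aim is to learn how often a variant forms. With s around 0.1, Wright–Fisher puts that rate three to five times too high on simulated chemostat data. It recovers s from those same data, however, and agrees with an explicit chemostat model about s in real cultures. Your table needs only s, so there is no reason to build a nutrient-based simulator.

1. Convert sampling times to generations by multiplying by D/ln(2), where D is the dilution rate.
2. Sample often enough to catch several points during the rise.
3. Match the effective population size to your vessels, and allow for other beneficial mutants alongside the ancestor and the amplification.
4. Fit each vessel, leaving the formation rate free as a nuisance parameter.
5. Check that trajectories simulated from the fit follow the observed rise, and summarize the marginal posterior of s.

Go ahead with Wright–Fisher, and enter the six selection coefficients in your table.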